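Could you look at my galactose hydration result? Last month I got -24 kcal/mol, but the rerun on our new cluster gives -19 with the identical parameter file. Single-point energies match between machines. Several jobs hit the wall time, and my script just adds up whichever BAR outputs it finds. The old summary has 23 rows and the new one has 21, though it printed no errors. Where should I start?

Start with the two missing rows. Your script has most likely summed an incomplete lambda path, and two intervals can easily account for 5 kcal/mol. Matching single-point energies make the parameters or the new build unlikely culprits.

Line up the summaries by lambda pair and add up the old values for the rows absent from the new one. If they total about -5 kcal/mol and the shared rows agree within error, you have your explanation. Then use the pattern to decide what to repair:

- If the gaps are adjacent, the dynamics window they share probably died, because each interior trajectory feeds two BAR calculations. Resume it from its restart file (.dyn in Tinker), remove any half-written frame, and redo both pairs.
- If the trajectories are complete, the BAR jobs themselves probably timed out. Delete their partial outputs and rerun only the analysis.
- If the gaps explain only part of the difference, some surviving rows may come from truncated runs. Count the frames in every window, extend the short ones, and discard the same equilibration period as last month.

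Should the discrepancy survive with all 23 rows complete, plot the cumulative free energy against lambda for both runs and see where they separate. Compare the lambda schedule, soft-core settings and treatment of the gas-phase leg, since a fully coupled single-point energy tests none of those. Running the new analysis on last month's trajectories will then separate an analysis problem from a sampling one.

Before resubmitting, make the script loop over the expected lambda pairs and stop with an error if any output is missing, lacks a final free energy, or rests on too few frames. Set the wall time from the slowest window on the new cluster plus about 30%. Run last month's files through the same check too, so you know that -24 came from a complete set.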